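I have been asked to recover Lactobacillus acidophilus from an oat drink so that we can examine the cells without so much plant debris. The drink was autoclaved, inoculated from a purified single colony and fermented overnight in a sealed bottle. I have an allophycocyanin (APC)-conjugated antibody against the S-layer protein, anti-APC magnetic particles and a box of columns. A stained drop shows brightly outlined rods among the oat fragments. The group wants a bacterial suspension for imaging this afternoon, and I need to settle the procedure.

The usual approach is to label, bind beads and run the column, and its weakness is that other species stuck to the target get captured too. That happens in mixed communities even with a specific antibody. There I would consider 0.25% trypsin-EDTA for 15 minutes at 37 °C, between bead binding and the column, to detach them.

This drink, though, was sterilised and given a single strain. There is no second species to come along, and any bacterium stuck to my target is more target. Digestion would probably just trim proteins from cells we want to examine, so I will run the ordinary separation.

I will stain for 15 minutes at room temperature and wash at 13,000 × g for 5 minutes. The pellet goes into 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum, plus 10 µL particles, for 15 minutes at 4 °C. After another wash, I will load a conditioned column in the magnet, rinse three times and elute off the magnet in 500 µL buffer for imaging.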